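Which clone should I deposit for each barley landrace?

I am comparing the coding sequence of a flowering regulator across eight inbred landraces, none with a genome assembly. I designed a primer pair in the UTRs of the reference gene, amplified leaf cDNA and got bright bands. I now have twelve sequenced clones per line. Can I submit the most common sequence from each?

Best answer: Clone counts reflect both transcript abundance and ease of amplification. Even an inbred line can splice duplicated first exons onto shared downstream exons. If their 5′ UTRs differ, your forward primer may decide the majority, and repeating the PCR repeats the bias.

Amplify every landrace with at least two non-overlapping 5′ UTR primers, one near the start codon and one farther upstream, each separately with your reverse primer. Tally each reaction's clones. Submit a single sequence if both support it and no alternative recurs, splice variants aside. Otherwise, sequence the genomic locus, including upstream DNA, assign transcripts to copies or alleles, and deposit every confirmed form.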